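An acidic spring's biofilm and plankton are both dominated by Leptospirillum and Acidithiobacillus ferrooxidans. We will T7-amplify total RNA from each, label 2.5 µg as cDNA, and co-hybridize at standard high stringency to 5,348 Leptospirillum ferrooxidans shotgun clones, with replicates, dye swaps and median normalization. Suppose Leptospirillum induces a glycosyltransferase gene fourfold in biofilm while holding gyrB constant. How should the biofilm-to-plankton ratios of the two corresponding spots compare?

Let's write each raw ratio as the change in expression multiplied by the change in Leptospirillum's share of the RNA. That share may differ between biofilm and plankton, but it affects both spots equally. Median normalization removes it if most genes are unchanged, and transcript-specific T7 bias largely cancels because we compare each sequence with itself.

Could Acidithiobacillus transcripts contaminate the conserved gyrB spot? We would need long stretches of roughly 80% nucleotide identity or better to get much signal at high stringency. These organisms belong to different phyla, and even their conserved protein-coding genes generally fall below that. Ribosomal RNA clones are vulnerable, but these two spots should be little affected.

We should also remember that a shotgun insert can include neighbouring genes. An unchanged neighbour supplying half the planktonic signal would reduce fourfold to 2.5-fold. Adjacent genes are often cotranscribed, however, and nothing here points to such a neighbour, so we would simply check when sequencing the clones.

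We therefore expect a normalized ratio near 1 for gyrB and approaching 4 for the glycosyltransferase, making the latter roughly four times higher.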